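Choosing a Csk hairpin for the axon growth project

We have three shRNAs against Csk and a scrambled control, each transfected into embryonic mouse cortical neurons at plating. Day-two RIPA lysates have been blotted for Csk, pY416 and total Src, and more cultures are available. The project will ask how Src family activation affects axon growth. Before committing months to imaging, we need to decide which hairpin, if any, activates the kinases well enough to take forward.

The usual approach is to rank hairpins by lysate pY416 over total Src, but this could reject one that works. Csk acts at the plasma membrane, where adaptors such as Pag1 recruit it. Unaffected kinase elsewhere, including perinuclear Fyn, probably dilutes the response until it barely shows. Normalizing to total kinase or immunoprecipitating it still mixes these pools. Base the choice on surface-associated kinase from fresh cultures.

1. Pair each knockdown with a scrambled culture, so both share the same handling.
2. Rock intact cells in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C. The reagent stays outside and labels surface proteins.
3. Wash twice with 50 mM glycine in PBS to quench it.
4. Scrape into 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 with EDTA-free protease and phosphatase inhibitors. **Leave out SDS.** The kinases carry no biotin and are recovered only while associated with labeled proteins.
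5. Keep on ice for one hour, sonicate, and clear at 5,000 × g for five minutes at 4°C. Save some supernatant as the input reference.
6. Capture the rest on streptavidin-Sepharose for one hour at 4°C. Wash with 50 mM Tris, 150 mM NaCl and 2 M urea to reduce background.
7. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Blot unsaturated loads for pY416 on one membrane, keeping loaded proportions constant so ratios are comparable.
8. Calculate R = pull-down pY416 / input pY416. Test knockdown R / paired control R against one with a one-sample t test, setting replicate numbers from a pilot.
9. Check background with a no-biotin sample, leakage with a cytosolic marker, capture with a streptavidin blot, and recruitment with total Src and Fyn. Avoid normalizing to L1-CAM or N-cadherin, whose surface levels can rise.

Advance a hairpin that reproducibly raises pull-down signal while input holds steady. The antibody cannot separate Src from Fyn, and evidence for the method is narrow, so look for agreement between hairpins.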